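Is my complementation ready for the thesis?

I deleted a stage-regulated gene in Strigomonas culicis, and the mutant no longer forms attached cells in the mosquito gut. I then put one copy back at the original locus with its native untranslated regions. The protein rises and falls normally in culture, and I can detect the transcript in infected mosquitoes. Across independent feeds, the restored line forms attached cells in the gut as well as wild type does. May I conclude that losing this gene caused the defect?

Best answer: Yes, you can read this as ordinary successful complementation.

Culture protein and insect transcript become a weak foundation when an add-back fails to rescue and someone wants to call the gene insufficient. A trypanosomatid construct can pass both checks without producing detectable protein in the insect, so the failure might belong to the construct. That person would need to stain cells from the gut, alongside a rescuing line carrying the intact locus, before interpreting the result.

Your line recovered attachment inside the mosquito, so you have no negative result for missing protein to explain. Removing the gene took the phenotype away, and returning it brought the phenotype back, which shows that the construct supplies enough function where it matters.

Present wild type, deletion and add-back side by side, with the independent feeds shown as replicates. Describe the protein time course as a culture measurement, and state that the gene is required for normal attachment under your infection conditions. You can write that chapter with the data you have.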